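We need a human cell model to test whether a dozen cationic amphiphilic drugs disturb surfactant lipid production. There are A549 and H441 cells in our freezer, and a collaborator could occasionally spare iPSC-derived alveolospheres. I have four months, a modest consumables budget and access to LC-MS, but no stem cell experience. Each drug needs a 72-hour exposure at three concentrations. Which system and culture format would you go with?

I'd screen in H441 on ordinary plastic, then confirm two or three hits in alveolospheres grown and dosed by your collaborator. H441 retain more surfactant-related expression than standard A549, although they are club-like, and learning stem cell culture could consume your four months.

1. Spend the first month on a pilot. Grow H441 to confluence in 12-well plates in RPMI with 10% serum, then give 100 nM dexamethasone with 100 µM each of 8-bromo-cAMP and IBMX for three days. Check SP-B and ABCA3 induction, and book the alveolospheres now.
2. Run 72-hour viability curves from about 0.1 to 30 µM. Choose three concentrations retaining at least 80% viability, including one near clinical exposure. Dose in induction medium with 1 to 2% serum from one lot, since serum supplies lipids and binds these drugs.
3. Screen in months two and three, using three independent runs with vehicle on every plate and 5 to 10 µM amiodarone as a phospholipidosis control. That is roughly 130 samples.
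4. Add deuterated choline (D9) for the last six hours. These drugs often inhibit lysosomal lipid breakdown, so total lipid alone can make accumulation look like increased production. Measure labelled and unlabelled PC 32:0, 30:0, 32:1 and 34:1, plus the lysosomal lipid BMP, using internal standards and normalising to DNA.
5. Use month four to test the strongest hits and one inactive drug in alveolospheres.

H441 at an air-liquid interface are better if you need apical secretion, but inserts add cost and about two weeks per run. If H441 induce poorly, use A549 seeded at about 3,000 per square centimetre in low-glucose DMEM and dosed from day 4 to day 7. Their surfactant lipid output per cell peaks around then, while cultures held for weeks lose phosphatidylglycerol synthesis and viability. The exact peak may vary, so compare days 4, 7 and 10 first. Ordinary A549 cultures will do if you only need to rank phospholipidosis.

Make sure your chromatography separates BMP from phosphatidylglycerol. They are isomers, so a drug-induced rise in BMP can be mistaken for more surfactant lipid.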